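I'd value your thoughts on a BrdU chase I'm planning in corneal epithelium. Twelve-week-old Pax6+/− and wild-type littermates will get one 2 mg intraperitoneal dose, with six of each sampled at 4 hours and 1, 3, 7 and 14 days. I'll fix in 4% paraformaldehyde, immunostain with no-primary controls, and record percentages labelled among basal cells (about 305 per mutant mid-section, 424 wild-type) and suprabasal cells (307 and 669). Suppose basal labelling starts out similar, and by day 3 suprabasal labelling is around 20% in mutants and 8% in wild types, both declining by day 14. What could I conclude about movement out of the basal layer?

A single BrdU dose is available only briefly, so it marks the basal cells in S phase around the time of injection. Suprabasal cells normally don't divide, which means that label appearing there later represents cells that have moved up. Similar initial basal labelling gives the two genotypes comparable starting cohorts for the size of their basal layers.

The suprabasal percentages have quite different denominators, however. The mutant epithelium is thinner, so each arriving cell counts for more, and it is worth checking whether that alone explains the gap. In mutants, 20% of 307 is about 61 labelled suprabasal cells per section. In wild types, 8% of 669 is about 54. Those numbers are close, but the mutant cells came from only 305 basal cells, compared with 424. Per 100 basal cells, that makes about 20 labelled suprabasal cells in mutants and 13 in wild types. Put another way, if mutants exported cells at the wild-type rate, their suprabasal labelling would be about 12.5%, well short of 20%. The thinner epithelium thus enlarges the apparent difference without accounting for all of it.

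The day 3 count reflects arrivals minus any cells already shed. If the fragile mutant surface sheds sooner, that would make you underestimate its output. The decline by day 14 is expected from shedding together with dilution of BrdU through further divisions, so the early rise is the informative part for movement.

Provided the difference holds across the six mice per group, you can conclude that labelled cells move from the basal to the suprabasal layers faster in Pax6+/− corneas. Report it per basal cell, as roughly 1.6 times the wild-type net transfer by day 3, since the 2.5-fold ratio of raw percentages overstates it.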